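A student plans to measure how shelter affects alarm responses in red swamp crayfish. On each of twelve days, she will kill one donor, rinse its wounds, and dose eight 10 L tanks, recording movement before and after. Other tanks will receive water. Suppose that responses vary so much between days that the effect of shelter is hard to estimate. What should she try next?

Her design remakes a stimulus repeatedly, accepting variation in order to avoid preserving it. That bargain is often unnecessary, because a signal present in great excess can suffer considerable damage and still register. Microscopists make it when they spend days antibody-staining wax-embedded tissue whose fluorescent protein is still visible, probably because a fraction of a large supply suffices.

Here the avoided treatment is freezing, and the price is that every day has a different donor. More days of the same would kill more animals without revealing whether donors cause the scatter.

In northern crayfish, wound rinse can work after about a month at −20°C, even at one donor per 10 L. The explanation is unknown and other laboratories report mixed outcomes, so survival in her species is only a suspicion.

She should collect 100 mL of rinse from each of three donors, filter and pool it, and immediately freeze one-day portions. A pilot should compare thawed and fresh rinse, each diluted tenfold, with water, using 20 mL per tank after adding food odor. If the rinses suppress movement similarly, she can run the experiment on a quarter of the donors, using each portion within 3.5 hours of thawing and retaining water controls to reveal any decline.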